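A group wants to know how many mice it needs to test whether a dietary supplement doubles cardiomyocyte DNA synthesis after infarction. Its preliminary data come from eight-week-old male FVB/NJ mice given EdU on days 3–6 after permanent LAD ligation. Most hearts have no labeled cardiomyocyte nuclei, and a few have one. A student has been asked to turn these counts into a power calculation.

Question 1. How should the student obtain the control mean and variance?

Answer. Collect a new baseline with EdU given on days 12–15, when cardiomyocyte DNA synthesis peaks in this model. EdU records only replication shortly after each dose, and first-week dosing captures about a tenth of the peak or less. The existing counts would give a tiny, noisy baseline and probably an inflated group size.

Inject 200 µg intraperitoneally on each of those four days, include shams, and harvest on day 17. Cut five sections 500 µm apart, beginning at the ligature. Hybridize a Tnnt2 intronic RNAscope probe, preferably with 20 probe pairs, and then develop the EdU. Cytoplasmic markers could inflate the baseline by admitting neighboring interstitial nuclei. Confirm that interstitial cells are labeled and that sham and remote cardiomyocytes are almost entirely negative.

Question 2. How do the new counts become a group size?

Answer. For each mouse and zone, calculate 100 × double-positive nuclei / probe-positive nuclei. Expect only about 0.5% in the border and 2% among surviving cardiomyocytes in the infarct. Relative counting error is about 1/√k for k positives, so 20% error takes roughly 5,500 border or 1,300 infarct nuclei.

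For 80% power at a two-sided 5% level, start from n ≈ 16s²/d² mice per group. Here s is the standard deviation between animals, and d is the difference sought, which for a doubling equals the control mean. Allow extra mice if n is small or treated animals may vary more.

Question 3. What else must the animal budget cover?

Answer. It must cover a pilot of staggered four-day windows across three weeks, with and without the supplement, at a fixed dose and delay to harvest. The peak's timing rests on thin evidence, and a supplement that merely moved it could appear to change its height. Any claim about division also needs further evidence, starting with phospho-histone H3 staining on condensed chromosomes.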